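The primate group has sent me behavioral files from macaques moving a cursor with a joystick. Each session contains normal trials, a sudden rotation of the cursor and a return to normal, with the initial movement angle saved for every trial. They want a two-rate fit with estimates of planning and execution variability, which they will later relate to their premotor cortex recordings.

The tempting first pass assigns each noise source one variance. That could shrink the planning estimate they care about and inflate execution noise, because fast-state noise appears to increase with that state's magnitude. I'll maximize the likelihood with fast planning variance s² + κ²(fast state)². The evidence is from humans, so I must also fit constant noise and error-dependent execution noise. Beyond AIC, I'll compare real and simulated moving lag-one autocovariances of residuals from the noise-free curves. During early learning, planning noise carries over and pushes autocovariance up, while execution noise triggers corrections and pulls it down.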